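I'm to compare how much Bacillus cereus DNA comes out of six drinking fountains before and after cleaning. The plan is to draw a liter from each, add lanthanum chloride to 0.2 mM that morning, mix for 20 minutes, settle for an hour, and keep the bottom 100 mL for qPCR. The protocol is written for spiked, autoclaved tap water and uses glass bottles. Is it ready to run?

The protocol describes treated water, and my samples will be untreated. Whenever a method needs the sample to take part in a reaction, sterilizing the practice material may change more than what lives in it. Success on the substitute then says little about the real thing.

Here the water has to help form flocs that carry cells down. In fresh tap water, lanthanum alone can give no enrichment, probably because alkalinity is too low. I could discard nine tenths of my target and call dirty fountains clean.

So it isn't ready. I'll dissolve 1.68 g of sodium bicarbonate in each liter, making 20 mM, before adding the lanthanum. That greatly improves capture, whereas adjusting pH between 7 and 9 doesn't. The gain depends on species, and although B. cereus usually does well, I'll first spike unautoclaved fountain water and compare replicates at 0, 10 and 20 mM. Multiplying concentration by volume in both phases will give the share in the flocs. About 10% means failure, and I want over 60% before sampling starts.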